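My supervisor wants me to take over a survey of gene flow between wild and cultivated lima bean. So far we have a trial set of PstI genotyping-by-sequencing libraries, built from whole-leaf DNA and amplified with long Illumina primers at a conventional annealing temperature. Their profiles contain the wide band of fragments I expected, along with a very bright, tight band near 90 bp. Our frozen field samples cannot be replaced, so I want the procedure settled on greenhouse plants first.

Above all, I must find out whether that band needs mitochondrial DNA. I will run the unchanged protocol on purified mitochondrial, chloroplast and nuclear DNA from lima bean, with total DNA, lambda and a water blank beside them. Should the blank or lambda give the band, the reagents are suspect. Should it appear only with mitochondrial and total DNA, mitochondria are the likely source. Chloroplasts get their own tube because being plentiful does not make them responsible.

I am looking there because common bean PstI libraries can carry a mitochondrial product of this size that passes for primer dimer. The likely explanation is that the primers pair partially with mitochondrial DNA and copy it without any ligated adapter. Being too short for a library molecule therefore does not rule out a plant template. Simply cutting the band away would let it go on draining every PCR. Still, its structure is unknown and the evidence is limited to one species and library design, so lima bean may differ.

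If the controls agree, I will tackle both the template and the priming, as I cannot say which helps more.

For the template, I will grind young leaves frozen and suspend the powder in 50 mM NaCl, 100 mM Tris-HCl (pH 8), 0.5% Triton X-100 and 1% beta-mercaptoethanol. Organelles spill their DNA into the liquid, which I will throw away after a 10-minute spin at 200 g. My DNA will come from the nuclei at the bottom.

For the priming, I will confirm that our primers work at 72°C and drop the cooler annealing step. The reactions will get 2 minutes at 95°C, roughly 24 cycles of 20 seconds at 95°C and 20 seconds at 72°C, and 5 closing minutes at 72°C. I will tune the cycle count for sufficient yield without enriching small fragments.

Success means a fainter band with the wide distribution intact before any size selection. Anything at 125 to 130 bp is more likely adapter dimer. Finally, I will pool the libraries and recover about 200 to 500 bp from a gel.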